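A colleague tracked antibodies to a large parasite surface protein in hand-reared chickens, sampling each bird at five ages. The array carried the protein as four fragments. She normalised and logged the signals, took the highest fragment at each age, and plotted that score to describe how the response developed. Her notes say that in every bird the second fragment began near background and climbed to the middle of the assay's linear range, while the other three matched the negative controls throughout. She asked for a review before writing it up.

Look first at what each fragment does over time, because that decides whether the highest signal can represent the protein. A maximum misleads when one fragment is already high at the earliest age and stays there, through a biological plateau or assay saturation, while weaker fragments change underneath it. Finding the same winner at every age would not exclude that problem.

Her notes do exclude it. The leading fragment starts low, rises and remains within the linear range, and the other three never respond. There is no change elsewhere in the protein for the maximum to conceal. Poor correlations between these fragments would be no cause for alarm either, since three of them contribute only noise.

Averaging would make this analysis less sensitive. If the responding fragment rises by d log units, the mean of all four rises by only d/4, whereas the maximum follows essentially the whole rise.

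She should therefore finish the analysis as she began it.

1. Keep the normalised log signals, with the same four fragments available at every age, so that the scores remain comparable.
2. Take the maximum for each bird at each sampling. Once the response clears background, this is simply the second fragment's value.
3. Plot the scores against age, joining the points from each bird and marking the negative control level.
4. Estimate the age trend and its uncertainty with a model that accounts for repeated samples from the same bird.
5. State in the report that the detected binding is confined to the second fragment, so that nobody assumes the whole protein is recognised.

Her score is appropriate, and she can read the rising curve as increasing antibody binding to that region as the birds mature.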